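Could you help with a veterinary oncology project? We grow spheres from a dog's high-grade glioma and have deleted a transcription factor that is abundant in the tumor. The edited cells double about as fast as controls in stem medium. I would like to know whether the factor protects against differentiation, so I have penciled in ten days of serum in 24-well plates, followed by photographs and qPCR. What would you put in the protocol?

Above all, extend those ten days to at least four to five weeks, and count the floating spheres that come back. At day ten, both genotypes will probably be flat and dying. Rare resistant controls may rebuild spheres only after two to three weeks of losses, and a slight difference can then become all-or-none.

This behavior is known mainly from a little work in H3K27M lines, so pilot your canine controls to choose the scoring day. If they produce nothing within a few months, use another readout.

1. Thaw cells with no serum history, as acquired resistance takes roughly ten weeks to wear off.
2. Swap the wells, which may hold too few resistant cells, for uncoated T25 flasks. Give each one million dissociated cells in DMEM/F-12 plus 10% FBS, without B27 or growth factors. Run stem-medium cultures alongside, since poor knockout growth there would suggest general unfitness.
3. Keep feeding however bad the flasks look. A reasonable, unoptimized routine is a half change twice weekly, with floating cells returned and no passaging.
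4. Photograph weekly. At weeks four to five, score ten random fields per flask in three independent experiments. Spheres per flask = mean spheres per field × flask area ÷ field area.
5. Take RNA at baseline, day 3 and week 10. At week 10, collect spheres and adherent cells separately, and measure the factor's protein, OLIG1 and FN1. Adherent controls can shut the factor off, so pooling or aspirating the spheres makes controls resemble knockouts.
6. At weeks eight to ten, replate each fraction in both stem medium and serum. Track viability and spheres for a month. Adherent controls may rebound quickly, while knockouts may recover late or never.
7. Repeat with 10 to 20 cultures expanded from one to three cells each. Spheres in nearly all controls favor plasticity over a resistant subclone.
8. Restore a guide-resistant gene copy to confirm specificity, accepting that rescue may be partial.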